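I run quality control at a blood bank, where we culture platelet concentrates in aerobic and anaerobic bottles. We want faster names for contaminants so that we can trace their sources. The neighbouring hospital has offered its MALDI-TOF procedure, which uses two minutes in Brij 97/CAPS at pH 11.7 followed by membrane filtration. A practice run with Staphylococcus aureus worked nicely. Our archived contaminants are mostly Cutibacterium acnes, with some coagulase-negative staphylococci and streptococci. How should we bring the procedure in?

Begin with C. acnes, because your commonest contaminant is one you should expect this procedure to miss. Its sturdy wall notwithstanding, it is reportedly dissolved by the buffer and lost at the membrane. Adding formic acid afterwards cannot bring it back, and your source investigations would be skewed towards the survivors.

That warning rests on limited blood culture evidence, and not all laboratories agree, so check it in your product. Seed platelet-containing bottles separately with each contaminant species, plus an Escherichia coli control. Compare duplicate direct spots with colony identification, scoring each species separately. Your S. aureus result cannot vouch for the other Gram-positives.

Where colonies identify but broth repeatedly does not, halve a platelet-free suspension. Treat one half with buffer and the other with saline, filter both and count retained cells microscopically. A low buffer-to-saline ratio, with a usable spectrum only from saline, implicates the buffer.

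Adopt the procedure for species that pass. Continue plating untreated broth from every bottle, anaerobically for C. acnes, and validate any gentler preparation before relying on it.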